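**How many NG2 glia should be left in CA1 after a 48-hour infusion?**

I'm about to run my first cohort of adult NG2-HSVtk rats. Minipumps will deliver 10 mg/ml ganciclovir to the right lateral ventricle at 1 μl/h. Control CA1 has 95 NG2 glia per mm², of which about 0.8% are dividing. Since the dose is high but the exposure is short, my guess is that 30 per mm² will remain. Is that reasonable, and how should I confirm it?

Expect fewer than one cell per mm² on the infused side.

Your guess splits the difference between a strong drug and a population that rarely divides. But the population does not stay at rest. Ganciclovir kills the dividing cells, neighbors enter the cell cycle to replace them, and the pump is still running when they do. This feedback appears quick enough to catch practically all of them in 48 hours, so a compromise estimate can be too high by tens of times.

**Work out the exposure.** Daily micrograms equal mg/ml × μl/h × 24, so you are giving 240 μg, the dose for rapid, near-complete ablation.

**Scale your control density.** About 85% should be gone after one day, leaving 95 × 0.15, or roughly 14 per mm², with large differences between rats. Over 99% should be gone after two, leaving less than 95 × 0.01.

**Match the timing to your aim.** Keep 48 hours if you want the cells gone. To watch them decline, collect within the first day. A twentyfold dilution mostly postpones the outcome, with almost none left after a week.

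**Confirm the loss.** Require NG2 and Olig2 together, because NG2 alone picks up pericytes and abundant debris. Score right and left separately, expecting stronger depletion on the right. If Olig2-positive, NG2-negative cells increase, some glia may simply have lost the marker.

**Add controls.** BrdU given during infusion tests for recruitment, though it cannot prove that every killed cell divided. Drug-treated wild types, pericyte coverage and blood-brain barrier leakage address specificity.

**Plan for injury.** Cytokines can rise within a day, and you may lose most hippocampal neurons within two.

Reports from different labs are mixed, so check a few of your own animals first. Don't carry these estimates over to systemic dosing, distant brain regions or the period after drug withdrawal.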